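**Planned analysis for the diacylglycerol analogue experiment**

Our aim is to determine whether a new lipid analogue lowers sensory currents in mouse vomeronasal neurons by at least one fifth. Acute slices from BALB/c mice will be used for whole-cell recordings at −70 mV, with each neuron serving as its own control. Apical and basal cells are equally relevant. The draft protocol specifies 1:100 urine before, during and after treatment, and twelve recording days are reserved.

A quick analysis of urine responses could label an effective compound inactive, because a fifth of a few picoamperes is comparable to noise. We will therefore stimulate with 10 nM 17β-estradiol 3,17-disulfate (E1050) and devote much of our recording time to finding the uncommon apical responders. We will assume about 500 pA per responder, giving a target change of 100 pA. Support for that amplitude is sparse and comes from mutant animals, so our first recordings will verify it. The endpoint will be each neuron's 1 − I(drug)/I(control), with recovery required on washout.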